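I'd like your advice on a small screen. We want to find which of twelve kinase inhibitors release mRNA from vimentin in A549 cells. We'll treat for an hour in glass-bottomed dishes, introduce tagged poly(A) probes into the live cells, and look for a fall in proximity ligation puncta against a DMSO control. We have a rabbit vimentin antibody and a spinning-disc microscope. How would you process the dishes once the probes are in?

You're looking for a decrease, so anything in the processing that lowers the starting signal matters. In assays that need two labels to react, such a loss can be invisible in either label's own image, and it leaves less room between the control and background.

For you, that risk lies in reaching for paraformaldehyde to keep the RNA in place. At 1% it yields less mRNA–vimentin signal than methanol, and cytoskeletal buffer is no cure. Crosslinking might explain this, but hasn't been shown to. Inhibitors with partial effects could be discarded as inactive.

The probes will have found their targets already, so cater to the protein. Allow 15 minutes' recovery, then use methanol for 10 minutes and acetone for 2, normally at −20 °C. Acetone attacks polystyrene, so use removable coverslips if your dishes have plastic walls. Probe signal holds up under this treatment. Before screening, try both fixatives with your antibody on about 30 cells each, and repeat, checking probe volume. Immunofluorescence may not separate them, so choose by the gap in ligation signal between control cells and cells given 6 mM acrylamide for 4 hours to depolymerize vimentin.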